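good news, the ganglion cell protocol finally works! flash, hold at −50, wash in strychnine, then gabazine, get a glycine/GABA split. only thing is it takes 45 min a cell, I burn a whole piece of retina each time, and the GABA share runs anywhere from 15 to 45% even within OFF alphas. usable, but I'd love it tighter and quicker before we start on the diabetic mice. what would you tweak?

Nice work! My first tweak would be to hold at the excitatory reversal, about 0 mV after junction correction. At −50 you record excitation mixed with inhibition, and both blockers change that excitation. The chloride driving force is also small, so a few millivolts of drift can distort the split, as can any difference between the GABA and glycine reversals. Use a caesium methanesulfonate internal with 2–5 mM QX-314, and compensate series resistance by 60–80%.

After that, I'd make these changes:

- Speed up the exchange with short lines, a small bath and 5–8 ml/min at 32–34 °C. Flash every 20–30 seconds and move on once the response plateaus, aiming for 20–25 minutes a cell.
- Keep strychnine at 0.5–1 µM, since higher doses start to block GABA-A receptors, and use 10 µM gabazine.
- Measure charge in a fixed window, averaging five to ten flashes, and subtract whatever survives both blockers.
- Standardise adaptation, spot size and retinal location, and separate sustained from transient OFF alphas, whose inhibition differs.
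- Reverse the drug order in some cells. Amacrine cells inhibit one another, so strychnine can change the very GABA input you are measuring.

I'd pilot about five cells per order. If the splits agree, keep one order. If they differ clearly, circuit interactions are contributing, so balance the order across groups and compare the effect of the first drug.

Evidence for unequal reversals is mixed, so check each component's current-voltage relation in a few control and diabetic cells, stimulating electrically with excitation blocked. If the reversals differ enough to bias the split at 0 mV, measure both relations in each cell and compare slope conductances.

Strychnine washes out too slowly to reuse the tissue reliably, so cut each retina into three or four pieces, track their orientation, and keep the spares dark and oxygenated. If your real question is about postsynaptic receptors, puffing GABA and glycine with transmission blocked is quicker and gives several cells per piece, although it includes extrasynaptic receptors and loses the light-driven input.

For the diabetic study, interleave age-matched controls, treat the mouse as the experimental unit, and report absolute charge too, because a percentage would hide both inputs falling together.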